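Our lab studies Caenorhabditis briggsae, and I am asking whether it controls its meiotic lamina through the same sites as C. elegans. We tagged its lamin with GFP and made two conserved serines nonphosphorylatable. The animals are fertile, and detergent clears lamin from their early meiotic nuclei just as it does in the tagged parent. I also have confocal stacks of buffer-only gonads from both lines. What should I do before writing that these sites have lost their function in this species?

Analyze the buffer-only stacks first, because they could reverse your conclusion. In C. elegans, a partly phosphorylatable lamin can remain extractable while largely failing to move into the nuclear interior at meiotic entry. Healthy animals do not rule out that defect.

Pick out mitotic and transition-zone nuclei in every gonad, and use only the slice through each nucleus's equator. Confirm that the interior is brighter than background, and reimage if it is not. Subtract background from the mean rim and interior intensities, then divide rim by interior. Next, divide the average transition-zone ratio by the average mitotic ratio, giving one score per gonad. Test mutant scores directly against parental scores.

This approach rests on a few C. elegans mutants and has no established cutoff. Check that your parental line really scores below 1, and use its variability to decide how many gonads you need.

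A mutant score nearer 1 would mean that the serines still contribute, probably with other sites. If the scores match, report no detectable effect and mutate a larger set before claiming that the species differ.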